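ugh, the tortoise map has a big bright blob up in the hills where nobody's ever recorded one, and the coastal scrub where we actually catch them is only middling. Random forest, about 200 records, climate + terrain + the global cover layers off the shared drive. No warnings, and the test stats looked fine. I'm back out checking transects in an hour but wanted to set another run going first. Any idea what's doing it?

My best bet is the cover layers. Global products often lump coastal scrub with hill shrubland or mislabel it as grass or crops, so the hills can look like better scrub than the real thing. Before you leave, start a run with just climate and terrain, keeping the same records, background points, folds and seed. If you can, queue another without terrain, and save variable importance for both.

These are the causes I'd check, in order:

- If the blob fades and the coast improves without cover, look at those layers over satellite imagery in both places. Leave them out or substitute a local vegetation map, and make sure any class codes are treated as factors and resampled by nearest neighbour. If they're consensus scores like EarthEnv and suitability falls with nearly every class, map each pixel's highest land class score. Values below the background's at both your records and the blob may mean the model is matching places where the source maps disagree.
- Coastal records may be dropping out where their cells are masked as sea, sometimes silently. Count how many of the 200 have complete predictor values, look for NoData stored as zero, and fill gaps from the nearest land cell.
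- If the blob survives both runs, the hills may lie outside your training conditions, where a random forest just carries on its edge predictions. A MESS map will show this. Mask that area, or extend the background if tortoises could reach it.
- If the background hugs your capture sites, good scrub appears in both classes and scores middling. Draw it across the accessible region, and give each tree equal numbers of presence and background points.

Also plot the records over the blob, since a few bad coordinates could create it. Random test splits can look fine through all of this, so compare runs using about five spatial blocks.

If nothing shifts it, fall back on a simple Maxent or GAM with four or five biologically sensible predictors. Should that like the hills too, and nobody has searched there, they deserve a transect. While you're out today, take a few GPS points in good scrub to check against the cover layers.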